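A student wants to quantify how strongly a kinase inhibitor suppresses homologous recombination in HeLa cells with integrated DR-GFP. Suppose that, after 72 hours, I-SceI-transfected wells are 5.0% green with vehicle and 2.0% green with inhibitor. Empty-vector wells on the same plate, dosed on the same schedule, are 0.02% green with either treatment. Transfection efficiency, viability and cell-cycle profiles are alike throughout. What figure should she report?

Most people would divide the drug value by the vehicle value. To see when that works, consider how a cell becomes green. Either it repairs an I-SceI break by recombination, with frequency R, or it fluoresces independently of the nuclease, with frequency B. The observed fraction is approximately G = R + B, so

G(drug)/G(vehicle) ≈ [R(drug) + B(drug)]/[R(vehicle) + B(vehicle)].

This approximates the repair ratio when both background terms are small. Trouble arises when a drug raises B, because the gain offsets a loss in R and hides inhibition. An appreciable rise would call for remeasurement with pre-cut, non-replicating plasmids, since the two signals need not add exactly.

Here the empty-vector wells measure B directly, at the relevant dose and duration. It is 0.02% under both treatments, unchanged by the drug and only a hundredth of the smaller signal. Both B terms can be dropped, leaving

Relative repair ≈ 2.0/5.0 = 0.40.

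The ordinary division is right, and no plasmid assay is needed. She should report about 60% inhibition, with uncertainty calculated from her biological replicates.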